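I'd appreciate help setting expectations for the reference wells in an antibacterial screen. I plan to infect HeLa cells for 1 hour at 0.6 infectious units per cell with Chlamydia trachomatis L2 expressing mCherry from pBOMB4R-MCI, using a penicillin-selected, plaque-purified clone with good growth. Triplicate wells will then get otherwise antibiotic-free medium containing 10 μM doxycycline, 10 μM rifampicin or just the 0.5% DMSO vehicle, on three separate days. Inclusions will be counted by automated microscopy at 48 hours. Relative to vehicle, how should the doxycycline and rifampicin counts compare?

I'll start with the doses: 10 μM is about 4.4 μg/ml doxycycline and 8.2 μg/ml rifampicin. Those are roughly fifty or more and several hundred or more times their usual inhibitory concentrations. Both drugs enter cells, and at one hour they arrive well before bacterial replication begins.

If a reference well nevertheless filled with inclusions while the vehicle looked normal, I'd trace that back to resistance in the clone. But this plasmid's selection marker is a beta-lactamase, which protects against neither drug. Rifampicin resistance can arise spontaneously, yet penicillin selection wouldn't enrich it, and rare mutants couldn't materially change a count over one developmental cycle.

Could the microscope count arrested bacteria instead? Incoming organisms may retain some mCherry, but with transcription or translation blocked they should remain tiny, dim dots, easily separated by size from 48-hour inclusions.

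So I expect both drugs to reduce counts to essentially background, roughly 0 to 1% of vehicle, with no meaningful difference between them. Vehicle wells should have plentiful inclusions, with up to about 45% of cells initially infected at that inoculum. Either drug should serve as a full-inhibition reference.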